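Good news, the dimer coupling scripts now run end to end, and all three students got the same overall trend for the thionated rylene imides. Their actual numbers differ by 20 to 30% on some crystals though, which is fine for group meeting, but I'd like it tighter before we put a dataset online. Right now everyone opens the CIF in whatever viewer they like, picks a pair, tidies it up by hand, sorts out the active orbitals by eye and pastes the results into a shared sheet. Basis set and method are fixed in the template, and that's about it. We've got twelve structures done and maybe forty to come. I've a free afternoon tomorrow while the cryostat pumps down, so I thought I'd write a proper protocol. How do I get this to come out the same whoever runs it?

Spend the afternoon turning the manual steps into one preparation script that goes from CIF to input file, with a one-page protocol around it. The likeliest sources of scatter are pair choice, hand tidying and orbital selection.

1. Start by comparing the three students' inputs for the worst crystal. Different centroid distances suggest different pairs, differences within the same pair point to tidying, and identical coordinates point to orbitals or analysis.
2. Keep one master CIF per compound, recording its identifier, polymorph and temperature.
3. Generate pairs automatically, using gemmi, ASE or the CSD Python API. Complete the molecules and keep every symmetry-distinct pair with a core heavy-atom contact within about 4.5 Å, labelled by symmetry operation.
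4. Fix the cleanup rules. Keep the major disorder component, leave heavy atoms unoptimised, and normalise C–H bonds to 1.08 Å for aromatic and 1.09 Å for aliphatic carbons. Trim alkyl chains no shorter than ethyl, in their crystal orientation, keeping them through any atoms that contact the partner's π core. Hydrogen and methyl caps lose these contacts, which can change fission couplings up to about twofold in perylenediimides with large long-axis and small short-axis slips. The effect in your compounds is uncertain, so check the coupling once against full chains for each packing with contacts, and lengthen the cap if they disagree.
5. Select orbitals by overlap with the monomer's frontier π orbitals. Sulfur lone pairs lie near or above the highest π orbital in thionated imides, so orbital numbering is unreliable. Flag projections below about 0.9 for review, and recheck after any orbital optimisation.
6. Define the reported coupling, including units, phase convention, normalisation and which molecule starts excited. Report both directions for inequivalent partners.
7. Have the script write the results to CSV, with the cap used, software versions and the script commit, so nobody pastes numbers.

Then have all three students independently run a clean crystal, a disordered one and the worst offender. Coordinates should be identical and couplings should agree within about 1%, or 0.1 meV for small ones. Keep these as regression tests and rerun the twelve before starting the forty.

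If time runs short, finish the geometry script and have one person approve orbitals against reference pictures. Publish the dimer coordinates with the dataset so others can reproduce it.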